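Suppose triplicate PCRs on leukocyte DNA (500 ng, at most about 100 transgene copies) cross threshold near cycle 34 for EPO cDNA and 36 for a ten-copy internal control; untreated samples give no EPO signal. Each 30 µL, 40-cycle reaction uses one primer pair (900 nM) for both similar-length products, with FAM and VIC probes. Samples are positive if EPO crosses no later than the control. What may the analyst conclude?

The shared primers do a second job here, coupling the two amplifications, so abundant EPO product could delay the control and make your cutoff easier to meet. However, 900 nM in 30 µL supplies about 1.6 × 10¹³ molecules of each primer. Even perfect doubling of 100 copies uses only about a tenth of that by cycle 34, and real consumption will be lower. The control might slip slightly by cycle 36, but competition acts on both similar-length products together. It would widen an existing lead rather than put the rarer template first.

The leukocyte DNA also brings roughly 150,000 copies of the native EPO gene, which might bind those primers. Serious depletion would suppress both signals, yet your control crosses about where ten copies should, and the untreated samples show that genomic DNA does not trigger the EPO probe.

Finally, FAM and VIC differ in brightness and threshold setting, so equal crossing cycles need not mean exactly equal copies. That could matter for a borderline sample, but erasing two cycles would take a roughly fourfold bias, which is unlikely with sensibly set thresholds.

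The analyst may call the sample positive for EPO cDNA, because it crosses about two cycles before the control while untreated samples remain negative. The gap suggests roughly 40 copies per 500 ng, although that is an estimate rather than a calibrated measurement. Primer sharing does not undermine the call.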